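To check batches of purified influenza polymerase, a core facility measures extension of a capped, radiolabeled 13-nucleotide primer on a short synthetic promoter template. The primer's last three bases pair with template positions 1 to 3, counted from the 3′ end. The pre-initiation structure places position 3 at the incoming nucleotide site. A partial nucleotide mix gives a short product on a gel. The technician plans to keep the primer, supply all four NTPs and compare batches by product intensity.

An extension band appears only if the primer seats productively on the template as the enzyme holds it. Let k be the number of matched bases and s the template position at the incoming nucleotide (+1) site. The primer then reaches d = k − s bases beyond that site.

If d is positive and the next template base is rigidly sequestered, seating is poor. The NTP matching position s can then erase a product seen in a partial mix, probably by competition, although the evidence is qualitative and narrow. Setting d to zero gives the starting design, k = s.

Here k = 3 and s = 3, so d is already zero. Influenza polymerase also accepts capped primers with either two or three matches. The technician should go ahead.

Run equal amounts of each batch with all four NTPs, alongside a reference batch and a no-enzyme blank. Copying through position n gives a length of 13 + n − 3. Subtract background, fit the early linear rise in product, and divide each slope by the reference slope to obtain relative activity.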